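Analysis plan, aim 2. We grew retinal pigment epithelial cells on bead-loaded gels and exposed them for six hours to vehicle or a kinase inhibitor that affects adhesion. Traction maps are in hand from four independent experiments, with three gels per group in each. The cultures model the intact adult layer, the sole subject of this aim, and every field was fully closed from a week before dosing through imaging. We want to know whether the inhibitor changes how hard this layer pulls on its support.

We will use the ordinary two-group comparison. A single coverage misleads when a conclusion must span open and closed sheets, because control traction can fall at closure while treated traction stays level, reversing the difference. Our question concerns only the closed layer, and all fields stayed closed, so no subconfluent arm is needed.

We will average root mean square traction by gel, then by experiment, and report mean ln(T_treated / T_control) with a confidence interval across the four experiments. The conclusion will state the inhibitor's effect on closed monolayers.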